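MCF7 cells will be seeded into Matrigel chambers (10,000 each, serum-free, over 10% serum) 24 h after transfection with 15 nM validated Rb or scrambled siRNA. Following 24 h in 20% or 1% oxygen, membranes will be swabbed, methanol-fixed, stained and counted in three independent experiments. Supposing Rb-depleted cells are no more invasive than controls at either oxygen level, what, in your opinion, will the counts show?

Rb restrains entry into S phase, so its depletion could in principle put more cells on the underside of the membrane through division alone. For that to matter, the depleted cells would have to outgrow the controls substantially while in the chamber. Equal numbers are seeded after transfection, which removes any earlier growth difference, and the assay lasts only 24 hours. MCF7 cells take roughly 30 to 40 hours to double in full medium, and these start without serum. Even shortening the doubling time from 36 to 28 hours would yield only about 14% more cells, which is within the usual scatter of Matrigel assays.

The counts should therefore be about the same for Rb and scrambled siRNA at 20% oxygen, and again at 1%. They will probably be low, because MCF7 cells invade poorly. Hypoxia may shift the absolute numbers, but it should move both groups together, leaving the ratio of Rb-depleted to control cells close to one at each oxygen level.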